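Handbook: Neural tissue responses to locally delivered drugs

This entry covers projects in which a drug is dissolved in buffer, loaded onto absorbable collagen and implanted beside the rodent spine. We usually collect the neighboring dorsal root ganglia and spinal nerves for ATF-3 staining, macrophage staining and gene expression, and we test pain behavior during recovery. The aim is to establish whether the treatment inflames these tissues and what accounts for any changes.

Always include animals that undergo the operation but receive no implant. Collagen soaked only in buffer can recruit macrophages to neural tissue it probably does not contact. A simple drug-versus-vehicle comparison hides this response because both groups share it.

1. Assign animals to surgery alone (S), carrier with vehicle (V) and carrier with drug (D), with identical exposure so that dissection cannot explain differences. Collect naive or contralateral tissue as baseline (B). It cannot replace S, because it lacks the local operation.

2. For every outcome, calculate S − B for surgery, V − S for the implant and D − V for the added drug. Treating V − B as surgical damage charges the implant's effect to the operation, and that effect can rival the drug's.

3. Assign causes to injury and to macrophages separately. Surgery alone can raise ATF-3 fully as much while attracting fewer macrophages. If S and V match on ATF-3 but V has higher counts, surgical injury is an insufficient explanation.

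4. Harvest near days 1, 3 and 7. These times respectively suit injury markers, drug-related inflammatory transcripts and macrophage accumulation.

5. Count ED1-positive cells per tissue area in both ganglion and nerve, because bulk CD68 mRNA can blur a difference that counts reveal.

6. Compare the counts with pain timing and inflammatory gene expression before describing harm. Cells that arrive as pain fades, without an inflammatory signature, may be involved in resorption or repair.

If S is missing and V and D rise equally, report no detectable added drug effect, and name the vehicle-soaked carrier as a likely contributor that you cannot separate from surgery.

The supporting evidence is narrow and may not cover implants enclosed in the disc space, so measure V − S for each material. Add a saline-soaked carrier to distinguish collagen from acidic buffer, and drug without carrier to test an interaction.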